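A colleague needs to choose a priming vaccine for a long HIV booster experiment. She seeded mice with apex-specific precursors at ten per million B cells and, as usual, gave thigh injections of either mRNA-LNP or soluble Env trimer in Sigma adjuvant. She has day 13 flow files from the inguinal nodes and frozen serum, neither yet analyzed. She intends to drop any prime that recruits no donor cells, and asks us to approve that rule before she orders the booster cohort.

The rule could discard a usable protein. This formulation may recruit almost no rare precursors from muscle while priming them at the same dose from the peritoneal cavity. Her files describe intramuscular performance, so a blank would leave the protein's ability to prime unsettled.

Before choosing, she should run an intraperitoneal protein group and read its spleens. Each mouse gets 10 μg of trimer in 100 μL of PBS, mixed with 100 μL of Sigma adjuvant for at least 25 minutes, 24 hours after transfer. Thigh mRNA runs alongside, and thigh protein becomes a route control. She should score probe-confirmed donor cells as a percentage of germinal center B cells on day 13, then on day 42 to see what persists for boosting.

Rejecting the protein also requires checking epitope-specific IgG and an intraperitoneal positive control with about 100 precursors per million. If her booster schedule must be intramuscular throughout, her existing test is the relevant one. Support for this route effect is narrow, and the two protein groups will show whether it holds for her trimer.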